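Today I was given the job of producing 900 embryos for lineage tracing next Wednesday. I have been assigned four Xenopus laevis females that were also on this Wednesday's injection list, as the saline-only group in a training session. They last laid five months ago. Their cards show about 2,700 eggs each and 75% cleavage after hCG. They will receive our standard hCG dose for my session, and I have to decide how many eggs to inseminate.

Most people would divide the embryos wanted by the usual cleavage proportion, and that is the right calculation here. It gives me 900 / 0.75 = 1,200 eggs.

I did pause at two injections a week apart. When both are hCG inductions, the second clutch tends to be just as big but may fertilise less well. In that case I would plan on roughly two-thirds of the earlier cleavage, while recognising that the drop is not certain. However, these four received only saline this week and have not laid for five months. Next Wednesday will be their first ovulation after a full rest, so I have no reason to discount the figure on their cards.

I will take about 300 eggs from each female, well within her expected output, and keep them in separate labelled dishes. Even rested frogs sometimes give a poor clutch, so I will check the first divisions and fertilise more from the better females if needed. Then I will add the new counts to their cards.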